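A cell biologist would naturally assume that lifting cells with trypsin merely moves them. Yet a sensor for the signalling protein TC10 falls from nearly fully active to baseline, so genuine inactivators seem useless. Whether lost adhesion or another trypsin effect is responsible is unknown. In general, preparation can throw the very switch that an experiment means to test.

**Exercise.**

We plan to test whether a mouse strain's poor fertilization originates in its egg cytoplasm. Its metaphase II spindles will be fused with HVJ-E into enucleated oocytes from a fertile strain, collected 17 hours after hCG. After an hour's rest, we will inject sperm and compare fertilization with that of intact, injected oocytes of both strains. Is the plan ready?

**Solution.** These cells are also manipulated ahead of the intended stimulus, and may react to the manipulation itself. Aspiration and fusion correspond to trypsin, and metaphase arrest to the sensor's starting state. Transfer can activate oocytes, probably by admitting calcium, so some may resume meiosis before sperm arrives. Fertilization would read low, and a real cytoplasmic rescue could be missed.

Revise the plan to inject intact recipients first. Place them straight into 2.5 µM cytochalasin B for 5–10 minutes, exchange spindles, fuse without delay and wash thoroughly. Fertilization can then approach that with injection alone. Because laboratories report mixed results, first try both orders on age-matched oocytes within the fertile strain, scoring two pronuclei and a second polar body.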